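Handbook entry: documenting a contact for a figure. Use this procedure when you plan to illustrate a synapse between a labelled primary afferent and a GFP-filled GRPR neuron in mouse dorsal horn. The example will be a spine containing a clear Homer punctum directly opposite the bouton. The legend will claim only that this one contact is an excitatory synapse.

Homer is very faint at many synapses on GRPR neurons, which matters when totalling them. Faintness causes misses without creating false puncta, so your single positive example stands.

1. Step through the optical sections to confirm that the punctum lies inside the spine, because projections can superimpose neighbouring structures.
2. Check that it directly faces the labelled bouton, since this alignment supports a synapse.
3. Export separate and merged channels so readers can judge the apposition, and present the contact as a synapse identified by Homer.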